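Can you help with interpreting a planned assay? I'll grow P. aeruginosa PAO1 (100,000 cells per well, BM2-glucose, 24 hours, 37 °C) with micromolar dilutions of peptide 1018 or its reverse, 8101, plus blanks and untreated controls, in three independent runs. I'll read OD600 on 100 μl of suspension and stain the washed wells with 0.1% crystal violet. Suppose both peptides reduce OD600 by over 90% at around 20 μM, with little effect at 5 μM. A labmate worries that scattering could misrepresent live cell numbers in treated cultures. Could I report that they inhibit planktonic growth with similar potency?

Yes. You can report that 1018 and 8101 inhibit planktonic growth with similar potency, each reducing OD600 by over 90% at about 20 μM and having little effect at 5 μM.

Your labmate is right that OD measures scattering, but consider the size of the effect. Your inoculum is at or below the reader's detection limit, so turbidity appears only after many doublings. A nearly clear well means that this growth largely failed, which is also the basis of standard MIC testing. Changes in cell shape or size are very unlikely to hide a full culture, and dead cells or peptide precipitate would add signal, making inhibition look weaker. The crystal violet stain will also show whether cells have simply moved onto the well surface. Both peptides have the same composition and charge and are measured against the same controls.

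State the medium, inoculum and 24-hour endpoint, and describe the potencies as similar within the resolution of your dilution series. Colony counts would be needed only if you wanted to claim killing.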